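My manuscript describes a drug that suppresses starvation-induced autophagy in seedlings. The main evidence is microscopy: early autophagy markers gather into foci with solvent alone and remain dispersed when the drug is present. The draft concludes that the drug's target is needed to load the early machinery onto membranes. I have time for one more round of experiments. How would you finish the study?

Spend that round testing whether the machinery really is off the membranes. Dispersed fluorescence can come from free protein or from protein on numerous structures too faint to distinguish. Membrane binding can even increase as foci disappear, so your draft may be mistaking failed expansion for failed loading.

Reproduce the microscopy conditions exactly, including lines, tissue, dose and duration. You need fed seedlings, starved seedlings with solvent, and starved seedlings with drug. Disrupt the tissue in chilled sucrose buffer without detergent. Remove debris with two 15-minute spins at 1,600 × g, keep an aliquot as the total, and collect membranes for 20 minutes at 137,000 × g.

Probe total, soluble and pellet samples for ATG12–ATG5, ATG18 and ATG4, watching the totals for protein loss or changed conjugation. PIP2;7 should sediment and UGPase should stay soluble. Normalize each pellet band to PIP2;7, then divide the drug value by the solvent value from the same experiment. This is the decisive comparison, and a result near or above one means retention.

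Assess lipidation independently on a 13% gel with 6 M urea. ATG8–PE is the band missing from an atg5 null. Harvest about half an hour after induction, because turnover later depletes it, and follow a time course with and without concanamycin A to help separate synthesis from breakdown.

Depleted pellets with stable totals support a defect in loading or retention. Retained proteins with reduced ATG8–PE move the likely block after binding, at or before lipidation. When neither declines, consider faulty assembly, since lipidation can continue without normal initiation.

Word the conclusion cautiously, because pellets mix many membranes with any aggregates. Flotation or detergent controls address aggregation, and immunoelectron microscopy addresses location. Confirm viability and drug action on the target. Evidence from one inhibitor remains thin until a mutant or knockdown shows the same fractionation pattern.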